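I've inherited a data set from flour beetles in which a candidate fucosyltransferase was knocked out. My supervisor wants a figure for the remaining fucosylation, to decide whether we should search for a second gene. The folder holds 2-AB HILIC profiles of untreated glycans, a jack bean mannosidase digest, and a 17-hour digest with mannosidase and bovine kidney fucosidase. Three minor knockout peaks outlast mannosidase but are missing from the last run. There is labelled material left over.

A gene search would rest on these three peaks, so I need to know that they contain fucose. Their disappearance doesn't establish it. This fucosidase can harbour up to about 0.2% β-N-acetylglucosaminidase, and 17 hours may let it remove the terminal GlcNAc that holds mannosidase off. I could end up chasing a gene to explain ordinary hybrid glycans.

First, I'll read the enzyme certificates and add the substrates of any listed side activities to my candidates.

Second comes the key experiment. I'll split the leftover material four ways, for no enzyme, glucosaminidase, mannosidase and fucosidase. A peak that moves with glucosaminidase and wholly or partly resists mannosidase ends in GlcNAc, though it might have fucose too.

Third, I'll track the products. Glycans with three, four or five mannoses and one capping GlcNAc should go from about 5.0, 5.7 and 6.7 GU to about 4.3, 5.2 and 6.2. Core fucose is also worth roughly 0.5 GU, so the size of a step can't decide this. Nor can an end product near 2.6 GU, which either kind of glycan can give.

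Fourth, and just as essential, I'll get masses. I need a composition containing fucose, at 146.06 Da, as distinct from an additional GlcNAc, at 203.08 Da. Linkage only matters after that.

Fifth, since the contaminant's role is suspected and varies by preparation, I'll try our lot on a GlcNAc-terminated standard without fucose, matching amount, dose and time. If it loses GlcNAc, I'll repeat with recombinant fucosidase, or with a shorter incubation that still cleaves a fucosylated standard.

Meanwhile, I'll mark the peaks as mannosidase-resistant with fucose unconfirmed, and leave them uncounted. The final figure will be confirmed fucosylated area over total area in the untreated profile, because mannosidase alone can remove anything from a fifth to most of such a peak. It must include any confirmed fucosylated peaks that mannosidase removes by itself. I'll propose the search only if verified fucose remains.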